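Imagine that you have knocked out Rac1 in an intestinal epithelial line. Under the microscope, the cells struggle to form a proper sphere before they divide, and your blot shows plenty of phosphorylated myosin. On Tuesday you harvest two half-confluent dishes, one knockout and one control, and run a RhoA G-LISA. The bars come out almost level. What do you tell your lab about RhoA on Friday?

Tell them the question is still open. Rac1 loss can raise RhoA just before mitosis, and few of Tuesday's cells were at that stage. The others swamped their signal. So fill a dish with G2 cells, using around 9 µM RO-3306 for 16–20 hours, and lyse before they can move on. Do this for both genotypes, beside asynchronous dishes and dishes held at G1/S with thymidine, since your line's timing may differ. Check enrichment by DNA content, and then compare knockout with control under each condition.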